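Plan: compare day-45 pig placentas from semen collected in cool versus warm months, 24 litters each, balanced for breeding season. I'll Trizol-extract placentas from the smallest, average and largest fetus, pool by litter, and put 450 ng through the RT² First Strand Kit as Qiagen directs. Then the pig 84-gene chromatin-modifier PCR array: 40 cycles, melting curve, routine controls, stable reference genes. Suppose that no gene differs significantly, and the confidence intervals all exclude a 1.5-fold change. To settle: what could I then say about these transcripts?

A null result is only informative if the assay could have shown a difference, so I want to check for anything that would flatten one. My 450 ng, spread over about a hundred wells, gives roughly 4 ng of RNA equivalent per well, or a few hundred cells' worth. Transcripts at one to ten copies per cell would supply roughly hundreds to thousands of templates, allowing for imperfect reverse transcription. That input is within the kit's range, and those templates should cross threshold well before cycle 40.

Could genomic DNA from the Trizol extraction add a constant background and hide a change? At a rough 1% carryover, I would have 40 pg per well, or about 15 copies of a single-copy locus. The First Strand Kit includes a genomic DNA elimination step, which should reduce that to around a copy or less. To shrink a true twofold difference to 1.5-fold, DNA would have to contribute as much signal as the cDNA in the lower group, so it falls short by about a hundredfold or more. Melting curves might not distinguish it, but the array's genomic DNA control would. I would only worry about a barely expressed gene amplifying near that control or the detection limit.

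Pooling does limit what I am measuring. A twofold rise confined to one of three equally represented placentas would appear as about 1.33-fold, and a change in a minor cell type would be diluted further. That narrows the claim, but it leaves the comparison of litter averages valid.

With the controls passing, I could say that, for the reliably detected transcripts on this panel, mean relative abundance in litter-pooled day-45 placenta differs by less than 1.5-fold between cool-month and warm-month semen, at the stated confidence level. That is real evidence against changes of that size. It leaves open smaller shifts, effects specific to fetal size or cell type, other stages, and changes in enzyme activity or chromatin marks.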